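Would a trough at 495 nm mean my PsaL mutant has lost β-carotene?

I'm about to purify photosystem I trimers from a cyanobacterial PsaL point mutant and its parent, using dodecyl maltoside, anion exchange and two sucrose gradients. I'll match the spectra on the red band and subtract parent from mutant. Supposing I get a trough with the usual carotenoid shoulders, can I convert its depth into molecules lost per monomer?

Best answer: The usual move is to divide the trough by an extinction coefficient, but that assumes all the carotenoid belongs to the complex. Synechocystis wild-type and Red_a trimers can carry unequal loads of loosely bound carotenoid through exactly your purification. Extra in the wild type produces a trough at 350–520 nm even with every structural carotenoid present in the mutant. Your mutant is untested, so allow for it there too. HPLC of an extract would count both pools together.

Save your initial spectra, then repurify both samples. Dilute each 1:1 with 30 mM Tricine-NaOH pH 8, 75 mM NaCl, 0.05% dodecyl maltoside, and spin through 10–30% sucrose in that buffer for 12 hours at 242,832 × g. Rescan the trimer bands under your original conditions. At both stages, scale the 550–750 nm areas to each strain's chlorophyll count before subtracting.

In the Synechocystis pair, this largely clears the loose signal and leaves the red difference almost as it was. If your trough alone disappears, report loose pigment. Count lost molecules only from a persistent trough, backed by pigment analysis and independent preparations.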